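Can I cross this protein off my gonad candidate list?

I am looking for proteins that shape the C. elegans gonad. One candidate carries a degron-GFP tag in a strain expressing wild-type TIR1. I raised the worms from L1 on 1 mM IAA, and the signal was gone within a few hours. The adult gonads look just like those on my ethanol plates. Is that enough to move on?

Not yet. Raise the strain separately on 4 mM IAA and 4 mM K-NAA, with matched ethanol and plain plates as their respective controls. Put the TIR1-only parent on all four, then compare gonads.

The two auxins can produce different phenotypes from one target, and fading GFP cannot tell you which will be stronger. Some defects also emerge only at the higher IAA dose. The evidence is limited and mostly concerns larval arrest, so check your candidate directly. Report "no requirement detected" only if both treatments leave gonads normal with depletion verified.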